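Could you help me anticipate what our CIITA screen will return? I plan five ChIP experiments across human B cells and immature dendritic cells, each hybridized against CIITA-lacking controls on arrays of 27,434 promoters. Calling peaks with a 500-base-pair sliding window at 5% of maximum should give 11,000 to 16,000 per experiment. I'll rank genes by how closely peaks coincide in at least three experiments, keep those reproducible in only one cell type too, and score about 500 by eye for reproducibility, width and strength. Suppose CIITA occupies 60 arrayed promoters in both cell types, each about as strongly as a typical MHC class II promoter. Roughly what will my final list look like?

The striking number is 11,000 to 16,000 peaks per experiment, against only 60 real targets. Nearly all calls will be noise, and with roughly one peak for every two promoters, many thousands of genes will have a call in three of five experiments by chance. If that were your final criterion, the list would be useless.

Your later steps are much more selective, however. Noise peaks fall at scattered positions, whereas real peaks recur over the same site. Some triplets will align closely by chance, but close alignment in four or five experiments is far rarer. Occupancy as strong as at an MHC class II promoter should also give a tall signal across several adjacent probes, usually in all five experiments, while most calls near a 5% threshold will be weak or narrow. The CIITA-lacking controls should cancel much of the reproducible nonspecific enrichment. The permissive threshold thus mainly adds candidates that you will later discard, and 500 places leave generous room for 60 strong targets.

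I would expect your final list to contain most of the 60, with roughly 50 or more being a reasonable estimate. They should dominate the best-scoring class, showing strong, broad, coincident peaks in both B cells and dendritic cells, and include the familiar HLA-DR, HLA-DP, HLA-DQ, HLA-DM and invariant chain promoters represented on the array. A few may be lost through poor probe coverage or imprecise peak positions.

Below them will be a tail of weaker, less consistent candidates, whose length depends on how strictly you score. If those 60 are the only real targets, about 440 of the 500 inspected genes will be background, including the apparently cell-type-specific ones, and most should be easy to reject. You should finish with several dozen convincing shared targets and some borderline entries to settle by ChIP-qPCR.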